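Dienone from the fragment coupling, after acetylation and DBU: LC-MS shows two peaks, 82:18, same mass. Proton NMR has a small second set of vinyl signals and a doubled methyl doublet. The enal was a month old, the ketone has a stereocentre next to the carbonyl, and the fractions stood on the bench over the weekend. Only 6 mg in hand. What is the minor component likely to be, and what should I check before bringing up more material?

My best bet is a geometric isomer of the dienone, formed either in the light over the weekend or in the coupling sequence itself. Next is the epimer beside the carbonyl, from DBU, and third is an isomer carried in from the old enal. All three fit the identical mass and could double the methyl doublet, so neither observation decides it.

The quickest check is to compare the present ratio with any crude NMR or LC-MS, using the same method for both because the UV responses may differ. If the minor component has grown, standing is to blame. If it was there already, I'll check how warm the enolate got. With a complex ethyl ketone and LiTMP, enolization above −30 °C can give some Z at the new alkene, probably through a different mix of aldols that DBU does not bring entirely to E. That is less certain with enals or other bases. I should also run a proton spectrum of the enal, looking for a second aldehyde signal and for the acid.

The 6 mg is plenty for proton, COSY and NOE spectra, and I get it all back. I'll use C6D6 to avoid the acid in CDCl3. Across a disubstituted alkene, 15 to 16 Hz means E and 11 to 12 Hz means Z, taking care not to mistake the roughly 11 Hz coupling across the diene's single bond for Z. A trisubstituted alkene needs the NOE. Substantially shifted vinyl signals favour a geometric isomer, whereas matching couplings and NOEs, with the largest differences around the alpha methine, favour the epimer.

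If it is geometry, I can try catalytic iodine on 0.5 mg and watch for movement toward the major peak. If it is the epimer, I'll use less DBU at 0 °C and stop as soon as the acetate is gone, with Martin sulfurane on the free aldol as the fallback. An impure enal gets repurified or remade just before use. Semipreparative HPLC is the last resort for this batch.

Before bringing up more, I'll run one 5 to 10 mg pilot under foil, sampling during elimination, after workup and after the column. If it uses a lithium enolate, I'll form that at −78 °C and let it get no warmer than −50 °C. Fractions get concentrated the same day and stored dark under argon at −20 °C.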